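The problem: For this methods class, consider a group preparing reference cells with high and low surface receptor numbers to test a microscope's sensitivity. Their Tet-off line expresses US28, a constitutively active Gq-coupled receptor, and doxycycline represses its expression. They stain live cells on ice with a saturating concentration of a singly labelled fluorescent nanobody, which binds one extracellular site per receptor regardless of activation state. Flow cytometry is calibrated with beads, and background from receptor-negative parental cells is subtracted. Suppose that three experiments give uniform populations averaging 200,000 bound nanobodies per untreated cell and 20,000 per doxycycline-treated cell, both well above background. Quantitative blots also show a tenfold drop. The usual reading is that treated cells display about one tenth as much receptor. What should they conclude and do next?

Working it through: The thing to settle is whether nanobody binding could fall tenfold while the number of surface receptors did something else. US28 is constitutively active, so conformation comes to mind first. If the probe preferred one state, a shift in activity could pass for a shift in abundance. But this nanobody binds one site regardless of activation state, so that explanation is gone.

Trafficking is the next candidate. I know that US28 internalises constitutively and that much of it sits inside cells, so a blot alone would be a poor guide to the surface. Here, though, they stain intact cells on ice, where endocytosis essentially stops, and so they measure the surface pool directly. The matching drop on the blots is support from a method with different weaknesses.

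Could the staining distort the ratio? Running short of nanobody would undercount the high cells, but the concentration is saturating. A single label per probe and one probe per receptor keep the signal proportional to number. Nonspecific binding would inflate the low value, yet parental background has been subtracted and both populations sit well above it. A common scaling error in the beads would shift both absolute counts and leave their ratio alone.

An average can also mislead, since one tenth of the cells escaping repression while the rest went dark would give the same mean and the same blot. That would ruin a microscope reference. Flow cytometry sees individual cells, however, and the populations are uniform in all three experiments.

Finally, doxycycline or reduced Gq signalling might change other things about the cells. That would matter if the group were attributing a biological response to receptor number. They only need cells carrying known amounts of label, and they have measured that whatever the route by which it came about.

None of these alternatives holds up, so I am very confident that treated cells display about one tenth as much receptor. They should go ahead and test the microscope with the two populations, stained the same way, as references of roughly 200,000 and 20,000 receptors per cell.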